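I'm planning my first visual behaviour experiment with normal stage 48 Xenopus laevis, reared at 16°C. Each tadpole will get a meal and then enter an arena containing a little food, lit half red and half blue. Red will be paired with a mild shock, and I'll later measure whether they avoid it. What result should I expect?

You are judging vision through behaviour, so it's fair to ask whether the animals' condition could block the response even when they see well. That happens if the preparation takes away something the task needs. In rotating-pattern tests, full tadpoles often swim too little to show a direction, hence the customary 24-hour fast.

Yours, however, is a shock-avoidance task, for which practical experience points the other way. Hungry tadpoles fail to learn it, while fed ones perform well. Your meal supplies what this task needs.

Expect most to learn, perhaps three quarters, with some variation between rigs and clutches. Go ahead as written, feeding directly before training and keeping food in every arena throughout.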